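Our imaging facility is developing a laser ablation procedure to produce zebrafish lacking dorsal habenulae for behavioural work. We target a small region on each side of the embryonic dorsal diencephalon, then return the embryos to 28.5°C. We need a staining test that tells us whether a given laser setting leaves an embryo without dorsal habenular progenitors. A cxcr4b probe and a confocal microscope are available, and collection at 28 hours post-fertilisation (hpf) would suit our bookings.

Collect at about 36 hpf and read cxcr4b outside the pineal. The reason follows from what contributes to the image:

Epithalamic signal = pineal signal + left habenular signal + right habenular signal.

The pineal term comes from projection neurons lying on both sides of the midline. At 28 hpf, the left habenular term amounts to a few cells at best, and the right is essentially zero. The total is therefore almost entirely pineal. A perfect ablation that spares the pineal gives nearly the same two patches as a complete miss. The rest of the test follows from isolating the habenular terms.

1. A term must normally be present for its absence to matter. By 36 hpf it should be strong, but the supporting evidence is modest, so establish that essentially every unablated sibling has it. Match stages if handling slows growth.
2. The pineal term must be excluded spatially. Pair fluorescent in situ hybridisation with HuC/D antibody and a nuclear dye, section optically from the dorsal side, and draw the pineal boundary. Read each flanking habenula independently. Position decides identity, because both structures contain HuC/D-positive neurons.
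3. Missing progenitors should mean missing descendants. Test further embryos at 48 hpf for brn3a in post-mitotic habenular neurons, leaving out the adjacent tectum.
4. Each term is roughly cell number multiplied by expression per cell. When it falls, use the nuclei to tell which factor changed. Inspect pax6a, neurog1 and neurod4 locally, since expression elsewhere would swamp a small gap.
5. Every term depends on successful staining. Look for retinal cxcr4b, tectal brn3a and pineal HuC/D, remembering that the laser could injure the pineal.

Accept a setting when both habenular markers disappear while the controls remain. Check older larvae to exclude delay or recovery. This test says nothing about the ventral habenula, which has its own progenitors.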